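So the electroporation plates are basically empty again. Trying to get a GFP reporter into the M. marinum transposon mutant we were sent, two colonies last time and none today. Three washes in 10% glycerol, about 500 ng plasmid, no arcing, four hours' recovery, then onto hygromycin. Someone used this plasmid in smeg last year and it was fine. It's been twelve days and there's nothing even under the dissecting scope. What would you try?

I'd suspect poorly competent cells and short recovery first, since M. marinum transforms much less efficiently than smeg. Next time, electroporate wild type and mutant side by side with your reporter, a known good hygromycin plasmid and no DNA.

1. Improve the cells. Harvest 50 ml at OD600 0.5 to 0.8, wash at room temperature in 10% glycerol with 0.05% Tween 80, and concentrate about 100-fold. Pulse 200 µl of fresh cells with 1 µg DNA at 2.5 kV, 25 µF and 1000 ohms in a 2 mm cuvette.
2. Recover overnight in 7H9 with ADC, then plate everything on 7H10 with OADC and 50 µg/ml hygromycin. Keep recovery and plates at 30°C, because 37°C alone could explain this.
3. Check the plasmid. Digest a fresh prep, and confirm its marker and compatibility with anything the mutant already carries. If only the reporter fails, GFP expression may be toxic, so try a weaker promoter or an integrating vector.
4. Consider the mutation. If only the mutant fails, plate dilutions without antibiotic before and after pulsing. Lower the voltage if survival is poor, or otherwise try 25 µg/ml hygromycin alongside the no-DNA control.

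Keep the current plates bagged until three weeks. If you still have those two colonies, check them by fluorescence and PCR, as one correct clone is enough.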